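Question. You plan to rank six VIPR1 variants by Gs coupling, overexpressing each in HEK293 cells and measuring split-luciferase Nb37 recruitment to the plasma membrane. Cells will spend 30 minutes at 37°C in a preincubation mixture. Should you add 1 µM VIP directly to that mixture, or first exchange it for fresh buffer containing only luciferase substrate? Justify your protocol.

Model answer. The ranking trusts one reagent to single out one target. Reagents validated against few alternatives can reach others, whose effects are then misassigned. Thus a mouse line used to delete genes in brain astrocytes also acts in the Schwann cells of tongue nerves.

VIPR1 activates Gq/11 alongside Gs, inflating the signal. A variant that lost only Gq/11 coupling could therefore be ranked as defective for Gs.

Add VIP directly. Nb37, like KB1691, also reports Gq/11-dependent activity, so the preincubation should contain the Gq/11 inhibitor YM-254890 at 1 µM. It should remain throughout the read, which rules out the proposed exchange. Run matched DMSO wells, subtract vehicle responses within each pretreatment, and rank the variants on what remains with inhibitor.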